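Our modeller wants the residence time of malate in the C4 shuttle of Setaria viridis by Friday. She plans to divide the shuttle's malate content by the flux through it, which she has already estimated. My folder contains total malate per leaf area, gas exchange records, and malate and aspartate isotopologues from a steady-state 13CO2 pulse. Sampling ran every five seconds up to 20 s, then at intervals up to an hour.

Any error in pool size passes straight into her answer: if I double the pool, I double the residence time. Total malate includes inert stores. Scaling it by the final labelled fraction removes those, but can still count non-photosynthetic malate that picks up label over minutes. That only gives her a ceiling.

Aspartate can separate out the fast part, since it is made from the same oxaloacetate and almost all participates. Provided its unlabelled share (m0) decays in one phase towards zero, I will do three things.

1. I will fit malate m0 = a + b × aspartate m0, in percentages, across individual samples from 0–20 s.
2. I will convert total malate T into an active amount, T × (100 − a)/100.
3. I will divide by her flux, carrying through the uncertainty in a.

If active malate turns over more slowly than aspartate, this time will be too short. Pool sizes obtained this way lack independent confirmation, and labs differ on how much the plateau overstates them. I'll send both residence times so she can test whether her conclusions change.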